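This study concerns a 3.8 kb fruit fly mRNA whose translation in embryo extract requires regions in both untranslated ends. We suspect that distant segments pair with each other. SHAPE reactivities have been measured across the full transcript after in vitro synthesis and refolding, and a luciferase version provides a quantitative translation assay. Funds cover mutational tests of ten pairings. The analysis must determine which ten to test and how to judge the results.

We will fold the full sequence both with and without SHAPE restraints, allowing any pairing distance and sampling suboptimal structures. Restraints describe the dominant refolded conformation, so they can penalize pairings that form briefly or need extract proteins. More sampling or small parameter changes may not recover these.

Long-range helices will be labeled shared, SHAPE-only or thermodynamics-only and ranked by pairing probability within each class. We will test four, three and three, respectively. Thermodynamics-only candidates will keep their rank even if a strand is reactive or has a local partner. This split is untested and the approach rests on limited evidence, so we will report outcomes by class.

Each test will comprise two single-strand mutants and their compensatory double. With activities expressed as fractions of wild type, a double clearly exceeding both singles and their product will support pairing, even with partial rescue. Weak effects will be retested with competitor mRNA. Pairings absent from both folds will remain possible, partly because standard folding excludes pseudoknots.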